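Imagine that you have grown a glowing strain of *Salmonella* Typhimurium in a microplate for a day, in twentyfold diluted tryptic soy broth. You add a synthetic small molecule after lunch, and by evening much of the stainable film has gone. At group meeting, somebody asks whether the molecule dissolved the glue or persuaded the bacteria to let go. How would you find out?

You switch the cells off, and then let them switch back on. Sodium azide can do that, but the dose will surprise you. Think of about six percent, weight per volume, for two hours. That is thirty times the top of the preservative range. Borrow the preservative dose and the cells may still answer your molecule, while you wrongly credit an attack on the glue.

The evidence for that number is slim, so let your biofilms tell you. Cover half a percent to ten percent, measure the glow every fifteen minutes, and take the lowest dose that holds it at background. These quantities can kill you, so weigh in a fume hood and wash before any acid step.

Now pretreat your biofilms. Keep half in azide, wash it out of the rest, and give each half molecule or vehicle. Stain after two and four hours, checking that azide alone leaves the film intact. If dispersal returns only after washout, the cells are probably doing the work. If dark biofilms disperse too, metabolism is probably unnecessary.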